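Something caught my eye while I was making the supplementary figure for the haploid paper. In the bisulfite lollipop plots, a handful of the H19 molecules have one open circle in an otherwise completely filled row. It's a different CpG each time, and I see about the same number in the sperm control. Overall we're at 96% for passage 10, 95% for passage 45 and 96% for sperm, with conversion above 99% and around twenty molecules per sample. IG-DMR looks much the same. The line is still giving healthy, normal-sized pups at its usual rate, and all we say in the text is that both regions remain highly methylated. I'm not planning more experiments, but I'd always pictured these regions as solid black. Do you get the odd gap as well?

The odd gap is entirely normal, and your figure supports "highly methylated" as written. Real bisulfite data from these regions are rarely solid black, even in sperm. Methylation isn't perfect at every CpG, and a little methylcytosine gets converted during treatment, with an occasional PCR or sequencing error on top.

Imprint loss would typically show up as whole molecules that are largely open, or as a decline with passage. You have isolated gaps at varying positions, at the same frequency as in sperm, and 95% against 96% is no meaningful difference with twenty molecules each. The healthy, normal-sized pups agree.

Leave the open circles as they are, put the percentages, molecule counts and conversion rate in the legend, and finish the figure.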